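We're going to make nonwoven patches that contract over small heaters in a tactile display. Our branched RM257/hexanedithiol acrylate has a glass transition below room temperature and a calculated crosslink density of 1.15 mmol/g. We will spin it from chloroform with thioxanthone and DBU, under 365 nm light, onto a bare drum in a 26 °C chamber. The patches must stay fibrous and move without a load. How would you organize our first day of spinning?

Begin by aiming an infrared lamp at the drum and bringing its surface to about 50 °C. A 250 W lamp is workable, and the chamber can stay at 26 °C. Collecting without heat looks like a way to limit fusion and relaxation, yet with your mixture it leaves the fibers less distinct and the mesogens less aligned.

Make one solution, starting at 0.3 g/mL, with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass. Spin half with the lamp and half without, at identical voltage, feed, distance, drum speed and UV intensity. After a dichloromethane wash, examine both by electron microscopy for fiber shape and by polarized microscopy for orientation. Keep the heating unless it does worse, in which case reduce the temperature. If neither mat is good, adjust initiator, UV and crosslink density.

Your present density is the right starting point, as heavy crosslinking would give aligned patches that cannot move unloaded. Design the first patches around a length change of roughly one third between 30 and 125 °C.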